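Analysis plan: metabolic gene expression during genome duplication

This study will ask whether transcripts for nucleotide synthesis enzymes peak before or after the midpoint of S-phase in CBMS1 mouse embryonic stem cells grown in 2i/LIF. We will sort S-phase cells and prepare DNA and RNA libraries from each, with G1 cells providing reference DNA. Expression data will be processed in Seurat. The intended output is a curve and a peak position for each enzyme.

Inclusion. DNA will determine which cells count as S-phase, because every peak position depends on retaining cells across the whole phase. Seurat's defaults label most S-phase CBMS1 cells G1 when they are scored alone. The small S group represents early S, and the small G2/M group represents late S. Selecting by label would remove most cells and leave little basis for detecting late peaks.

Progression axis. We will obtain about four million DNA reads per cell and call replicated regions in 40–80 kb bins by copy number against the G1 reference. X and abnormal chromosomes will be omitted. Cells that are 10–90% replicated will enter the fits.

Curves. Each gene's log expression will be modeled against percentage replication with a generalized additive model. Genes passing a false discovery rate of 0.05 will serve as progression markers, subject to validation in independent mouse embryonic stem cell data. Their role will be ordering within S, since they are not an established classifier of phases.

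Reporting. For each significant enzyme, we will report the fitted peak relative to 50% replication, using all eligible cells regardless of Seurat label.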